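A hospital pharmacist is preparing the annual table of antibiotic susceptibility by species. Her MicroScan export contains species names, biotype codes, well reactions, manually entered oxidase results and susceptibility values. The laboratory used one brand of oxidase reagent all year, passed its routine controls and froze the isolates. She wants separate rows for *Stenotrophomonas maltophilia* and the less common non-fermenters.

The names defining her rows depend partly on a typed oxidase result from a single brand.

**How could that distort the table?**

Certain products read some *S. maltophilia* as positive. That entry changes the biotype and can move an isolate, with its susceptibility values, into another non-fermenter's row. Passing *Pseudomonas aeruginosa* and *Escherichia coli* controls does not show how a reagent treats borderline species.

**How can she learn whether her laboratory is affected?**

Because the evidence is sparse, she needs a local check. The laboratory should test its brand and another manufacturer's on both controls and preferably at least ten independently confirmed *S. maltophilia*, using shared overnight blood agar cultures and the specified reading times. The product that passes the controls and reads this species negative should be chosen in advance to decide conflicts.

**What must happen before she calculates percentages?**

Staff should regrow the suspect oxidase-positive non-fermenters and test them with the second brand. Where the accepted reading changes, they recalculate the identification with the wells untouched. Positives confirmed by both brands remain, since some strains truly are positive. She then regroups the isolates and calculates susceptibility.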